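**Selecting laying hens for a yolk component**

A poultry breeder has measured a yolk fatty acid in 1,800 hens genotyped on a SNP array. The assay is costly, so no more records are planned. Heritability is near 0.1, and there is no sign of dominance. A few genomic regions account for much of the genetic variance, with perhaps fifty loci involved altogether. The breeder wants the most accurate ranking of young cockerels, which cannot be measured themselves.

Additive inheritance and scarce, noisy records seem to call for GBLUP, but the deciding quantity is the number of QTL. Because GBLUP spreads prior variance evenly over markers, it performs about equally well whether loci are few or many. A random forest can split repeatedly near large loci, and at about fifty QTL it may come out modestly ahead. Low heritability and 1,000–2,000 records strengthen that prospect. With thousands of QTL, expect the forest to shed roughly a tenth on the correlation scale and fall behind.

Support for this comes from a narrow range of simulations, so it needs checking locally. Simulate the flock with 50, 100 and 5,000 QTL, and use the variance explained by the real top regions to judge which case is plausible. Reserve one replicate for tuning. Run both models on about twenty more, correlate predicted with true values in the cockerel generation, and average the paired differences, giving standard errors.

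Finally, regress true on predicted values. Forest slopes usually exceed one, meaning that predictions are compressed even when the ranking is better.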